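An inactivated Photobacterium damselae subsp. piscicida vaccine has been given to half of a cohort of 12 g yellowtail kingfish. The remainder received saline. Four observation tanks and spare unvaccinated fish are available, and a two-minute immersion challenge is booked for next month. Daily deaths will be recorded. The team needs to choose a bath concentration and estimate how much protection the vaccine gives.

A death requires bacteria to enter and then overcome the fish's defenses:

Mortality ≈ P(entry) × P(death given entry).

Very few injected cells can kill, so the second factor is large in controls. Entry through intact skin appears rare, however, leaving mortality low and inconsistent even at 10⁷ CFU/mL. Titration alone is therefore unlikely to work. A uniform opening lets concentration govern entry, which gives this procedure:

1. Obtain approval to anesthetize each fish and cut its tail once, 1–2 mm, just before bathing.
2. Because the evidence is sparse, pilot 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL in cut and intact spares. Look for rising mortality in cut fish and take the dose giving 60–80%.
3. Cut and bathe both marked groups identically, working blind and confirming concentration by plate count.
4. Stock both equally in every tank at about 22°C, as transmission to uninjured fish is rare. Keep cut, sterile-bath controls in shared and separate water.
5. Euthanize moribund fish and confirm infection by kidney culture and PCR.

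Relative percent survival is 100 × (1 − vaccinated mortality/control mortality). It may omit protection at the skin.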